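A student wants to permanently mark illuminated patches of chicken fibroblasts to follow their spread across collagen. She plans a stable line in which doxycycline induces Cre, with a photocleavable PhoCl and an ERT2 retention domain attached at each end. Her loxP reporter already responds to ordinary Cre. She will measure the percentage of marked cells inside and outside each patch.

**What could go wrong?** PhoCl may change colour without any recombination, possibly because freeing Cre requires two cleavages. The cause remains unsettled.

**What should she build?** She should make Cre-PhoCl-ERT2-linker-ERT2, leaving the N-terminus of full-length Cre free. Two anchors leak less than one, and a single cleavage detaches both.

**How should she control the remaining leak?** She should induce weakly for 24 hours, starting around 2-10 nM doxycycline, then wash and illuminate promptly. Because performance may differ in chicken cells, she should score lit and unlit cultures five to six days later.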